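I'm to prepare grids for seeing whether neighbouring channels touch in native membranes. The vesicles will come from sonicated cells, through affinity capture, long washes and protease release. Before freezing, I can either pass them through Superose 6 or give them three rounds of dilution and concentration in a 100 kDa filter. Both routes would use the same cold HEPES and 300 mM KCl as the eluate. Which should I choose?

An osmotic shock would be the first fear, but the buffer stays the same either way.

The real difference is where each method draws its line between kept and discarded. If that line is far below the size of the target, everything in between stays. Such material probably makes images noisier, even when it's too small to recognise.

My filter would keep any protein complex or fragment above about 100 kDa, however often I rinsed. Superose 6 admits much larger objects into its beads, and so would delay many of those contaminants. With the filter, I risk channels too indistinct to locate and orient. I'd overlook members of real pairs, and could decide that contacts are rare.

So I'll take the column and freeze its void peak. It doesn't matter that the vesicles come out unresolved, because I only need them ahead of the small material. Contrast and distribution can be far better than after affinity alone, though I know that only for one channel, and nobody has identified what is removed.

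I'll concentrate to 0.5 ml, spin at 10,000g for 2 minutes, and inject onto the Increase 10/300 column. I'll pool the peak around 8.5–9 ml, saving later fractions in case recovery is poor. Then I'll use the filter just to reach 30 µl, and plunge straight away.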